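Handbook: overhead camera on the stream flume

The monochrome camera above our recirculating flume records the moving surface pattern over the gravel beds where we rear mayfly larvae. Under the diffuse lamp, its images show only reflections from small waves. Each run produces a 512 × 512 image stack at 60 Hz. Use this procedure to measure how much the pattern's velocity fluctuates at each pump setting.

Most people first try a Kanade-Lucas-Tomasi tracker with a tiny window, reasoning that a deforming surface needs a local measurement. Yet even the standard 31-pixel window can confuse neighboring waves and report leaps that never happened.

1. Set `BlockSize` to `[129 129]` in MATLAB's `vision.PointTracker`. A group of waves is harder to mistake than a single crest.
2. Set `NumPyramidLevels` to 1, because coarse levels let the search reach distant lookalikes. These first two changes matter most.
3. Set `MaxBidirectionalError` to 8. Changing reflections rarely retrace their paths precisely, so a quarter-pixel limit can remove most tracks.
4. Detect minimum-eigenvalue features at many interval midpoints and track 32 frames each way, which captures more short-lived features.
5. Difference successive positions and subtract the run's pooled mean velocity. Centering tracks separately creates false anticorrelation at long lags.
6. Replay a short clip with tracks from windows of 31, 65 and 129 pixels, since these settings are only a rough starting point. Go smaller only if leaps remain equally rare.

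Label the output as pattern velocity, which may differ from the current.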